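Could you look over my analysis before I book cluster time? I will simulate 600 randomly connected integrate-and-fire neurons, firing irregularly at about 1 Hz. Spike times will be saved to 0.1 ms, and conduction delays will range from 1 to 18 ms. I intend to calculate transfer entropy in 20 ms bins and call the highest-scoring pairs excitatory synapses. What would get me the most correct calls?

The main change is to require positive correlation. Transfer entropy also rewards anticorrelation, so your highest scores will include many negative pairs, most with no synapse. At your planned bin width, excluding them can multiply recovery at 80% precision by roughly eight.

Your delays need attention first, since a mismatched lag can make a true excitatory pair look negative. Plot 1 ms cross-correlograms and look for positive peaks across your delay range. Then try scanning lags in 1 ms bins, taking each pair's sign at its peak.

For that sign, binarize both trains and calculate n11·n00 − n10·n01, where each n counts a combination of the source's state and the target's later state. Retain pairs above zero.

Next, power-transform their scores to minimize skewness. Regress out background, defined as the source's mean outgoing score times the target's mean incoming score, leaving out the pair concerned. Expect another substantial gain from this.

Run both the peak-lag and 20 ms versions through to the end, and adopt whichever recovers more of your known wiring at the same precision.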